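A biochemist would naturally assume that two related bacterial shell proteins can both be tagged at the end their family usually tolerates. Yet for CcmK3 and CcmK4, this makes a real association look feeble on purification. One protein is probably clipped by proteases, and the rest of the loss is unexplained.

Chemists seeking a small molecule's RNA targets meet a different surprise. Building a retrieval tag into their probe can bury the true target among irrelevant catches, probably because the tag or its linker grips RNA too. In each case, something added for observation changes the behaviour observed.

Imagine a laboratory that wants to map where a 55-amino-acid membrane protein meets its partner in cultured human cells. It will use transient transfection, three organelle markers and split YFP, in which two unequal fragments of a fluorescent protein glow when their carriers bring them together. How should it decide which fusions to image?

Either fragment outweighs this protein and could hide the features that direct it to a membrane. A true location might fade, like the shell proteins' association, or a false one appear, like the stray RNAs. The chemists can attach their tag afterwards, but these fragments are present from the moment the proteins are made.

In leaves, exchanging the fragments between partners can preserve the glow while changing which organelles show it, and tag size is an unreliable guide. Human cells warrant the same suspicion. To check, the laboratory should image both assignments against all three markers, repeat with the small protein's other end tagged, and titrate the DNA down to the lowest useful dose. Any disagreement should be reported and followed up with antibody staining of the untagged protein.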